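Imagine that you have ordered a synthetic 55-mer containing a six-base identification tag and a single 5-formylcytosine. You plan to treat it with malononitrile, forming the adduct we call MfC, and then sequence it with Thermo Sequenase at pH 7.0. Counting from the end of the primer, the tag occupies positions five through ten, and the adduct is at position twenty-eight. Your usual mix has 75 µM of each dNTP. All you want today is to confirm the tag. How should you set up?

Start by recalling when this adduct makes trouble. On reaching MfC, the enzyme inserts either A or G, and after inserting A it pauses. Some strands then end there without having taken up a terminator, and you could mistake their band for a sequencing signal. People who need to read across the adduct reduce that pausing by using 37.5 µM dATP and 150 µM dGTP.

Now follow the polymerase along our template. It enters the tag at five and leaves it after ten. Every fragment that tells you about the tag has already terminated at least eighteen bases short of the adduct. A different strand that carries on and stalls around twenty-eight is much longer, so it runs well above the bands you need. You have no reason to change your mix.

So, first, anneal your labelled primer to the treated template, allowing 3 pmol of primer and 4 pmol of template for each reaction. Second, prepare four tubes with your pH 7.0 buffer and 75 µM of each dNTP. Third, give each tube one of the four dideoxy terminators, at the concentration you normally use with that mix. Add 2 U of enzyme, for a final volume of 10 µL, and incubate at 60 °C for two hours. Then stop the reactions with formamide loading buffer, heat them, and separate the products on a denaturing polyacrylamide gel.

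Read upwards from the shortest fragments, noting which lane has the band at each position from five to ten. Remember that you are reading the new strand, so take its reverse complement before comparing it with the template on your order form. You may see a band across all four lanes near twenty-eight, but it has no bearing on those six calls. Use your usual mix, and accept the tag if all six bases match.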